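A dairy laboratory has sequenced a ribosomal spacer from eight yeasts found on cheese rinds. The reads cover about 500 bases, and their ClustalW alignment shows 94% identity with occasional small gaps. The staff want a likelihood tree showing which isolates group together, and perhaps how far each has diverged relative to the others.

Treat gaps as missing for the groupings, and consider an indel model separately for relative branch lengths. To derive this, suppose two yeasts independently gain a base at nearby positions. The true alignment needs two gapped columns. ClustalW can save gap penalties by merging them. An indel model allows only one insertion per column, so it infers false shared ancestry. Nothing in this argument requires high divergence. Even at 94% identity, such errors can slightly outweigh the topological information in genuine gaps, while an advantage on scores that include branch lengths can persist.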